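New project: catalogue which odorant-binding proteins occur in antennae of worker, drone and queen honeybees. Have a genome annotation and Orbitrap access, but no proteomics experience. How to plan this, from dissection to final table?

I'd run label-free LC-MS/MS on whole antennal extracts, where odorant-binding proteins (OBPs) are generally abundant. Meet the Orbitrap operator first and pilot one sample per caste.

1. Collect four replicates per caste from at least three colonies, matching age and recording worker task and queen mating status. Arrange queens early, since they will limit you.

2. Chill the bees, cut the antennae at the base, snap freeze and store at -80 °C. Start with five to ten pairs per replicate, and wear gloves to limit keratin.

3. Bead-beat thoroughly in 5% SDS with 50 mM TEAB, because the cuticle is tough. Spin and measure protein by BCA.

4. Reduce and alkylate 20 to 50 µg, which matters for these disulfide-rich proteins, and digest with trypsin using an S-Trap kit. Avoid concentrating native extracts on cutoff filters, since OBPs are only about 13 to 16 kDa.

5. Inject about 500 ng on a 90 minute gradient with data-dependent acquisition. Randomise the order and run blanks between samples so carryover doesn't mimic presence.

6. Search with FragPipe or MaxQuant against the whole bee proteome plus contaminants, at 1% peptide and protein false discovery rates. Check that your annotation includes all 21 known OBPs, and remove their signal peptides so the mature N-termini can match. Turn match between runs off for presence calls.

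7. Require two unique peptides in at least two replicates to call an OBP present, and mark weaker evidence as tentative. An absent OBP with close relatives may still pass, possibly through misassignment or carryover, so compare its unique-peptide coverage and the same peptides' intensities across castes. Where coverage is patchy and signal far below a clearly positive caste, mark it "trace, unconfirmed". This could be background or low expression, so check by targeted MS if it matters.

8. Give each OBP a row listing accession, unique peptides, and unique-peptide coverage, detection frequency and intensity per caste. Group indistinguishable paralogues, and write "not detected" rather than "absent".

Expect only a subset, as some OBPs are expressed elsewhere. If the pilot misses known antennal ones, add high-pH fractionation or a second protease. If abundance differences become the main question, use data-independent acquisition, which gives fewer missing values.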